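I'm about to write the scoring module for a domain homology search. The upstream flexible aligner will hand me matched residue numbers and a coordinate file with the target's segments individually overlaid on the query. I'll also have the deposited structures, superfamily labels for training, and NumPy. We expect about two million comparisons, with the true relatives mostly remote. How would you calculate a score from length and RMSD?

One of your inputs has already been altered to agree with the thing you will compare it against. Agreement measured on such data partly reflects the fitting, and wrong answers collect that benefit along with right ones.

That input is the overlaid file. Because even unrelated domains have short segments in common, a decoy in that file can follow the query closely, with its true arrangement gone. An RMSD calculated from it would let more false homologs into your results, and superposing it again would not undo the bends.

Use the matched residue numbers to pull Cα positions from the deposited structures, and fit them with one rotation. Subtract each domain's matched-atom centroid to get column vectors aᵢ and bᵢ. Form H = Σ bᵢaᵢᵀ, decompose it as H = USVᵀ, and set R = V diag(1, 1, det(VUᵀ)) Uᵀ. Then RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N), with all N pairs included. Return RMSD − mN, where lower favors homology, choosing m and the cutoff on your training labels to reject the most negatives at the sensitivity you need.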